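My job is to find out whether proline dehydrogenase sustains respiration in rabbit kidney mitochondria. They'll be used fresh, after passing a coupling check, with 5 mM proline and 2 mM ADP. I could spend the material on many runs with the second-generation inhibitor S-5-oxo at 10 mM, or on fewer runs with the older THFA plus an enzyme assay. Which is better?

Isolation damage would be most people's first thought, but the coupling check covers that. The first option, though, trusts a blocker in material where I haven't seen it block. If it is inactive there, every repeat will agree, and I'll confidently dismiss an enzyme that was running all along.

That is a live possibility. In mouse mitochondria, 10 mM S-5-oxo curbs proline respiration in liver and essentially spares kidney, whereas THFA curbs both. The cause hasn't been identified, so for rabbit this is only a suspicion, but resistance to S-5-oxo clearly can't eliminate the enzyme.

I'll take the second option, with THFA at 2, 5 and 10 mM against constant proline. I'll reserve 0.25 mg portions for permeabilizing with alamethicin and measuring product formation at those same doses. If THFA works in rabbit, product should decline, and I'll require that before interpreting any unchanged respiration.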